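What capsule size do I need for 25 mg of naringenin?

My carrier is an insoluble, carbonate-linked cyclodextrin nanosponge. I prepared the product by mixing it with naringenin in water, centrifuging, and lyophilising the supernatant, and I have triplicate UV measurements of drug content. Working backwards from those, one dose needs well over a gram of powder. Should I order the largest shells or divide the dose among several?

Most people would divide the dose by the present drug content and buy shells to fit. That locks in a loading that could be about ten times lower than necessary. Naringenin barely dissolves in water, which probably starves the network of drug, and your centrifuge pellet takes loaded carrier with it.

Remake the powder before ordering. Provided the polymer neither dissolves nor gums up in absolute ethanol, stir 5 mg/mL of it in a fully dissolved 10 mg/mL ethanolic naringenin solution. After 48 hours in darkness at room temperature, filter and dry the retained material at 25 °C for about three days. This approach has had limited testing, so let parallel water and 50% ethanol preparations, worked up alike, decide the solvent.

Reassay, and compare microscopy, spectra and release with a physical mixture to check that you aren't counting surface crystals.

Now size the capsule. With L = 100 × drug mass / carrier mass, fill mass = dose × (100 + L) / L. If L were 15, you would need about 190 mg. Divide by tapped density to estimate shell volume.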